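How long should you wait before believing a negative? Bacteria resistant to an antibiotic usually form colonies near a spot of it within two days. Under sulfonamide drugs, resistant mutants grow so slowly that the zone looks empty then, and needs about a week.

Biochemists face a similar choice with TANGO2 proteins, which can take hours to show that they bind the pigment heme, possibly because they prefer another chemical form of it. A prompt scan suggests no binding. The mechanisms differ, but in each case a routine deadline hides a real ability.

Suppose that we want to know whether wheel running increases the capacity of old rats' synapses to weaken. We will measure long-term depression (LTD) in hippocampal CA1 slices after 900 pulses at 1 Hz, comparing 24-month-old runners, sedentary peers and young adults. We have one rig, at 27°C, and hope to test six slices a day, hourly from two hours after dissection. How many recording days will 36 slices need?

Dividing by six assumes that every slot is a fair test. Wherever a response develops slowly, the early slots measure speed as much as ability. The morning's old slices resemble the two-day plates: they would exaggerate the cost of age, and if running merely hastened their readiness, it would seem to restore something lost. Unlike a plate, though, a slice needs its wait before the challenge.

LTD becomes fully inducible only hours after slicing, and later in old tissue, so giving each group identical slots does not solve the problem. Start trains 5–7 hours after dissection, after checking in a pilot that LTD has levelled off in all three groups, including the runners, whose timing is unknown. That window holds about two slices per rig, so budget at least 18 days, plus the pilot.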